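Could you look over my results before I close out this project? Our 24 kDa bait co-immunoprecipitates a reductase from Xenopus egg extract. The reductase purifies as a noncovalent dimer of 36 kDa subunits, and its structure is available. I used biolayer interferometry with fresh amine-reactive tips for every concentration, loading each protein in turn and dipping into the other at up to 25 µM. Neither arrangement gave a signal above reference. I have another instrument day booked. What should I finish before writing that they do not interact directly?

Writing "no direct interaction" now would treat a result for the dimer as a result for every form of the reductase. Your bait could capture lone subunits in extract by their dimerization surface, which stays covered in both tip arrangements. Use your day to test the monomer.

1. Beforehand, if you can, run untreated extract through size exclusion and locate the reductase by mass spectrometry. Elution near 36 kDa would suggest free subunits.

2. Load reductase sparsely on lightly activated tips, so most dimers attach through one chain. Record the loading shift.

3. Confirm the negatives at 0.05–25 µM in both arrangements, without acidic regeneration.

4. Dip the reductase tips in 10 mM glycine for 30–60 seconds and return them to assay buffer. Try pH 3 first, moving toward pH 2 only as far as dissociation requires.

5. **Make sure the reference-corrected loading signal settles at about half.** Everything afterward depends on this. If less is lost, dimers may remain, be tethered twice or have separated during loading.

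6. Dip into the bait series again. With one site per subunit, the maximum signal is the remaining load × bait mass / subunit mass, or two-thirds of the remaining load here. Treat this as approximate, because your instrument reads optical thickness.

7. Check that unrelated analytes ignore these tips and that bait ignores an unrelated acid-treated protein. Also test reductase peptides of 15–20 residues, from within and outside the interface, against immobilized bait. Start at 20 µM, then titrate. Such small analytes may require SPR.

Report an interaction, naming the form, if binding is specific and concentration dependent. Drop the hit if verified monomers also fail, and call it unresolved if you cannot verify dissociation.

The precedent is only one protein pair, so I cannot give you odds. Irreversible unfolding would defeat the test, and binding would not establish native folding or a role in eggs.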